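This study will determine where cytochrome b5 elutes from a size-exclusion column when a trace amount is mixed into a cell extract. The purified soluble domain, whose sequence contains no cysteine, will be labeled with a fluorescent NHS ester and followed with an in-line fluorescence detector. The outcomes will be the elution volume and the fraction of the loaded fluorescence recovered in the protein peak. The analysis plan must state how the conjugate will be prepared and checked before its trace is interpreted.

A hasty analysis would count all fluorescence as protein, although leftover free dye produces its own late peak and distorts the recovery. Our checks will therefore concentrate on removing that dye.

Attachment chemistry needs closer scrutiny when a maleimide is aimed at an engineered cysteine. That cysteine can remain in a disulfide dimer after TCEP while the dye attaches to amino groups, undermining conclusions about its position. Such work calls for DTT reduction, a nonreducing gel and peptide mapping. This protein has no cysteine to form a disulfide, the NHS ester is meant to label amino groups, and neither outcome depends on which ones react. We will use the standard procedure.

1. We will exchange the protein into 0.1 M sodium bicarbonate at pH 8.3, avoiding Tris and other primary amines that compete for the dye.
2. We will add a few molar equivalents of freshly dissolved NHS ester and react for one hour at room temperature in the dark.
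3. We will quench with Tris and desalt into running buffer to remove free dye.
4. We will estimate average labeling from the absorbance spectrum, correcting for overlap between heme and dye, and aim for roughly one or two dyes per protein. A mixture of attachment sites is acceptable.
5. We will run the conjugate alone and compare its fluorescence peak with the heme absorbance peak of unlabeled protein. If free dye remains, we will desalt again, and if the protein peak shifts appreciably, we will label more lightly.
6. We will run extract alone to measure background, followed by extract containing the tracer.
7. We will take the elution volume from the background-corrected peak maximum. Recovery will be the fluorescence of the pooled peak multiplied by its volume, divided by the same product for the load, with both read in the same buffer.

We will proceed with the amine-labeled tracer, without a reduction step or site mapping.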